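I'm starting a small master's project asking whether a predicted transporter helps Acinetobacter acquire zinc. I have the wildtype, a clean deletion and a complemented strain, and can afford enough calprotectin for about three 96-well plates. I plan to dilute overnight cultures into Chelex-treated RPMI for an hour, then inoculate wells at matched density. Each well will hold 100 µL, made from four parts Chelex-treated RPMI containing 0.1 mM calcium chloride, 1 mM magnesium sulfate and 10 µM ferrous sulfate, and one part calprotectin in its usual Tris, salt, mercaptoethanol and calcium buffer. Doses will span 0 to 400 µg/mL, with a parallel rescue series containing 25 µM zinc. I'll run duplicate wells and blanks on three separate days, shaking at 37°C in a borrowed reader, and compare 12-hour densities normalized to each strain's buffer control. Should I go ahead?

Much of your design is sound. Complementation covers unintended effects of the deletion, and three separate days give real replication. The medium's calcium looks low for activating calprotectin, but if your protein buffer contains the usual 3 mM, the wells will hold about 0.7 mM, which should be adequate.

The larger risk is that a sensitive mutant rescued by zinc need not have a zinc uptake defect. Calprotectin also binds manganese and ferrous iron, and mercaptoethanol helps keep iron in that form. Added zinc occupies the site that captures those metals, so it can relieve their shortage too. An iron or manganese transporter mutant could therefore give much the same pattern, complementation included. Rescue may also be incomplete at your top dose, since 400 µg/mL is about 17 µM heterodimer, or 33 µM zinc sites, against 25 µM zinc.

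The same chemistry raises the opposite question: if the transporter really does import zinc, could the wildtype show its advantage in these wells? It can only do so if zinc is what limits growth. You restore iron after Chelex but no manganese, and calprotectin will bind what remains. Both strains could then stall for lack of manganese, hiding a real defect.

I would run the main series with 25 µM final manganese chloride and no added zinc. Each heterodimer binds one manganese, so this exceeds the 17 µM capacity of your top dose. It also makes manganese shortage a less likely explanation for any defect you find. Use the same medium for the zinc rescue, allowing that it may be partial at the top.

Results differ between laboratories, so check this in your strains by making the first plate a pilot, with and without manganese at zero and a few calprotectin doses. Read the raw curves for manganese tolerance and strain separation before committing the other two plates.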